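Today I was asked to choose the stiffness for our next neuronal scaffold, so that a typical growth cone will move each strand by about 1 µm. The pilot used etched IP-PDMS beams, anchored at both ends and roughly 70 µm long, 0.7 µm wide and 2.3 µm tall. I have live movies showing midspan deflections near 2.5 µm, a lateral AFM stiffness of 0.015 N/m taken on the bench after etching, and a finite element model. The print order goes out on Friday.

My target is cell force divided by 1 µm, so everything rests on that force. The bench value gives nearly 38 nN, suspicious against typical neuronal traction of 5–11 nN. It was measured in air, and immersion alone can make such beams about six times softer. Provisionally, then, the cells pull 6 nN and I need 0.006 N/m wet. Strands built to 0.038 N/m wet would barely move.

Can the model settle this? Without prestress, calculations can fall three to eight times below wet stiffness, so I won't use it to supply or adjust the number.

I'll mount a pilot chip sideways in liquid and record slow curves on rigid substrate and at midspan. With S as rigid slope over beam slope, k = k_c/[(S − 1)cos²θ], where k_c is cantilever stiffness and θ its tilt. I'll check linearity out to 2.5 µm. Warming and two days in medium should change little, which I'll confirm.

The sixfold factor is known for only one design and process, so the new strands will need their own submerged measurement before we order a full batch.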